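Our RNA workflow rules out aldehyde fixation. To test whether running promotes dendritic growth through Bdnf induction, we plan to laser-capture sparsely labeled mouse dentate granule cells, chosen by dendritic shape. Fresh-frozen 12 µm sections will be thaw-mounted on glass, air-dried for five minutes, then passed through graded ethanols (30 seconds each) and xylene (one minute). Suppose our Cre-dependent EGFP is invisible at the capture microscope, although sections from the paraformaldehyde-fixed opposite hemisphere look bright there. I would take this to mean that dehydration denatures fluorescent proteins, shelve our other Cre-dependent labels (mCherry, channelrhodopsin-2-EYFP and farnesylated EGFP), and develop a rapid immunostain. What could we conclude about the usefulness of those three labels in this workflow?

The bright fixed hemisphere tells me that recombination and expression worked. But the hemispheres differ in fixation as well as dehydration, so I can't yet blame denaturation. The EGFP could be present but dark, or it could have left the cells.

Ordinary EGFP is a small, soluble cytoplasmic protein. Freezing damages membranes, and a 12 µm section cuts open most granule cell bodies, which are about 10 µm across. Without crosslinking, EGFP can spread as soon as the section thaws onto glass, then wash out in the water-rich ethanols. With sparse labeling, even local spreading could erase the contrast. So I could get an invisible label without denaturing anything.

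Could ethanol and xylene also damage the fluorophore? Yes, solvents can quench fluorescent proteins, but these exposures are brief, and this observation doesn't show that they would destroy all useful signal from a protein that stayed in place.

That matters because the other labels are held differently. Untargeted mCherry is also soluble, so I expect it to fail under either explanation. Channelrhodopsin-2-EYFP is an integral membrane protein and should stay put on thawing. Farnesylated EGFP has a lipid anchor and should also resist aqueous loss, though I'm less sure of it once solvents extract lipids. It carries the same fluorophore as the failed label, so its survival would point strongly to retention as the problem. Both membrane labels also outline dendrites, which is what selection by shape requires.

Would a rapid immunostain get around this? If the EGFP has gone, an antibody has nothing to find, and the aqueous incubations would give RNases time to work.

I would conclude that mCherry is a poor prospect, while both membrane labels remain plausible, though unproven. Before developing any stain, I'd run unfixed channelrhodopsin-2-EYFP and farnesylated EGFP sections through the exact workflow, viewing them at the capture microscope after drying and again after xylene, and adopt whichever keeps dendrites traceable.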